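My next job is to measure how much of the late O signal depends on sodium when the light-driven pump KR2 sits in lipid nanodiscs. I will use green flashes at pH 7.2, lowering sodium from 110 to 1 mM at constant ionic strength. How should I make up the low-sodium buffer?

Whatever fills the gap becomes my zero, and a zero with activity of its own conceals that much of the effect. In gene-silencing screens, a control RNA can itself dim the reporter, possibly through an accidental sequence match, so equally dim samples pass as unaffected.

My equivalent would be a filler salt that feeds the pump, making sodium dependence look too small. KCl could do this: KR2 can transport potassium weakly, probably generating a little O. Results differ among labs, and I need to check nanodiscs myself.

I will use non-transported N-methyl-D-glucamine as filler, with a KCl version alongside, both at 1 mM sodium and matched pH and ionic strength. Any excess in KCl calls for a potassium titration. Since O can vary without transport varying, I won't read its loss as proton pumping.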